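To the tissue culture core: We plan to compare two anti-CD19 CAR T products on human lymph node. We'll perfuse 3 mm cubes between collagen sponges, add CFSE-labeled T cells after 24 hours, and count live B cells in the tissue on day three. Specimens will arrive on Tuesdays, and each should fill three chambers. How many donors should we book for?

Donor numbers depend on the variation in your readout, and yours counts what remains in a sample after days of rinsing. Anything weakly held can leave, and the count can't distinguish departure from death. Tonsil in sponges sheds immune cells, probably because they are loosely anchored, and loses viability too, so lymph node is likely to do the same. B cells would dwindle in every chamber, so you could mistake washout for killing or miss a difference between products. Extra donors won't remove that loss.

Replace the sponges before estimating variance. For each chamber, set four cubes in 300 µL of 0.5% agarose at 40 °C, then perfuse with 10 mL of medium. Keep your dosing schedule and leave the gel on. Although its pores seem too small, CAR T cells reach the tissue in small numbers and measurably deplete B cells within 48 hours.

Book a few donors as a pilot, giving the third chamber untransduced T cells. Check retention as tissue cells divided by cells in tissue plus medium, and we'll size the full experiment from the paired differences in those embedded cultures.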